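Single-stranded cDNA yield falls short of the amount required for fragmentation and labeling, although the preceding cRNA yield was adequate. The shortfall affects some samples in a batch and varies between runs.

The likeliest cause is variable loss during the cDNA bead cleanup, given that the cRNA is adequate and only some samples fail. Assuming the WT PLUS kit, I would check these in order:

- Binding or elution may be inconsistent. Warm and fully resuspend the beads, add the specified ethanol accurately, and wash with fresh 80% ethanol. Avoid aspirating beads, dry for about five minutes without letting them crack, and resuspend thoroughly in 65 °C water.
- The cRNA input may be lower than measured. Bead carryover inflates absorbance, so return the eluate to the magnet and remeasure before taking 15 µg.
- Second-cycle synthesis may be uneven. Mix the master mix well, and check seals and the heated lid, especially if failures follow edge wells.
- The cRNA may be degraded. Compare good and poor samples on a Bioanalyzer, and remake any that are markedly short.

To distinguish these, run one good and one failed cRNA in triplicate, saving the bead supernatants. Scattered replicates point to handling, while consistently low yields from one sample implicate its cRNA. Use the single-stranded DNA factor of 33 when quantifying.

To rescue short samples, try a second warm elution, or repeat the second cycle from leftover cRNA, then pool and concentrate to reach 5.5 µg in 31.2 µl. If that is impossible, label a slightly lower, equal amount of every sample.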